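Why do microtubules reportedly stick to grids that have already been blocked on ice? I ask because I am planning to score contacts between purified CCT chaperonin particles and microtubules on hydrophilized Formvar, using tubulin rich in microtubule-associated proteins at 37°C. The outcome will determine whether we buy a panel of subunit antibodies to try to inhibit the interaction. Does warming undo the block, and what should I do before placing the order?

**Best answer:** The sticking is real and needs no sample on the grid, but its cause has not been settled. Warming might uncover adhesive sites that were missed in the cold. It could also be that a brief block is just unfinished, and that extra time in serum would help at any temperature. A warm second block is reported to be required, yet that does not distinguish these ideas.

You can make your purchase decision without knowing the cause. What matters most is measuring how often an unrelated object gets touched.

1. Adsorb CCT to some grids and latex beads, as near to its size as possible, to others.
2. Treat both sets on ice with 10% goat serum (10 minutes) followed by 5% bovine serum albumin (3 minutes), using 20 mM Tris-buffered saline at pH 7.5.
3. After a cold tubulin buffer rinse, apply 10% goat serum at 37°C for 15 minutes. Each serum treatment needs protease inhibitor cocktail diluted 1:100. Together these blocks cut down stray microtubules, though beads will still catch some.
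4. Give every grid the same tubulin mix for 5 minutes at 37°C, then stain.
5. Look at tubulin without CCT. Certain preparations carry particles that decorate microtubules and could pass for protein complexes, and these must stay out of your tally.
6. In randomly chosen fields, work out what fraction of CCT particles, and what fraction of beads, touch a microtubule.

If you would rather block cold throughout, first compare 15-minute second blocks at both temperatures on duplicate empty grids, with unblocked grids to confirm sticking. Rinse and incubate them alike, count microtubules in ten random fields each, and switch only if ice does as well.

Beads cannot mimic CCT's surface exactly, so a marginal difference would not justify the expense. Order the antibodies if CCT's contact rate is unmistakably higher.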